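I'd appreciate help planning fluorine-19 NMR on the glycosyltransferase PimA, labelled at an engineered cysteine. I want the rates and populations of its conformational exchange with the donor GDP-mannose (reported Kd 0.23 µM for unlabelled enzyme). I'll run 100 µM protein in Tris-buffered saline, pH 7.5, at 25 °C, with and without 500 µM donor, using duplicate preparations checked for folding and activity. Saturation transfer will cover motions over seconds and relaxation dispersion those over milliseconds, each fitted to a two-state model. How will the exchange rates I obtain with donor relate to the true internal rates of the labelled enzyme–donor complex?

Let's start with occupancy, because we could be misled if binding and release contributed to the exchange. With 100 µM protein and 500 µM donor, about 400 µM remains free. The unbound fraction is then 0.23/400, or about 0.06%. Even if labelling weakened binding tenfold, we would still have over 99% complex.

Could that small free population matter kinetically? If we assume a rough association rate constant of 10^6 to 10^7 per molar per second, donor leaves about 0.2 to 2 times per second, which overlaps the saturation transfer window. But it rebinds within a few milliseconds or less, so the free enzyme would have to switch conformation hundreds of times faster than the complex to carry appreciable flux. For dispersion, such a tiny population should add at most roughly one or two per second to relaxation, which is small beside a substantial conformational dispersion.

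We should also ask whether the donor lasts, since glycosyltransferases can slowly hydrolyse it and GDP also binds PimA. We have only five equivalents, so roughly one turnover every few hours would matter in an overnight run. However, we have supplied no lipid acceptor, transfer to water is generally very inefficient, and nothing given suggests loss on that scale. A proton or phosphorus spectrum before and after acquisition will confirm that the donor survived.

So we should expect the fitted rates to approximate the true internal rates of the labelled enzyme–donor complex, with no correction needed for binding. Saturation transfer gives the forward and reverse rates of the slow process, whose ratio should match the peak populations. Dispersion gives the sum of the rates for the faster process, although separating populations from shift differences may need a second field. Unchanged rates at 1 mM donor would confirm that binding is not contributing.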